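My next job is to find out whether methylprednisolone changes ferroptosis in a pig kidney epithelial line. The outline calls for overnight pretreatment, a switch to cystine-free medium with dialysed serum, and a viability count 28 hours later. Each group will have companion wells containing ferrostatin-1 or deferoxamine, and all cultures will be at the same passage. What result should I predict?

People will ask whether the death is really ferroptosis, but the two rescue treatments already test that. What bothers me is the long blind stretch between trigger and count. Populations keep shifting, and an effect that is plain early on can be gone by collection. It happens when an essential gene is deleted in mouse sperm precursors: affected cells die off, leaving those that escaped, and late samples understate the defect.

My trigger is cystine withdrawal, and my perishable evidence would be a spell of extra death with steroid. If the controls subsequently die faster, I'd write down "neutral" or "protective" and never learn of the harm.

Nor could I just count earlier and call any excess a head start. In a human tubular line given erastin, dexamethasone means more death at 16 hours but less at 24. Glutathione depletion is apparently outweighed by receptor-dependent ferritin induction and lower labile iron. With a different species, steroid and trigger, I can only suspect a crossing, and I can't borrow its hour.

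I'll pilot 8, 16, 22 and 28 hours, extending if most controls remain alive. For each replicate and time, I'll divide steroid viability by vehicle viability in the cystine-free wells. A true reversal should take that ratio from below one to above, with a treatment-by-time interaction. Sister wells, including steroid in complete medium, will give me glutathione, ferritin and labile iron in both phases.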